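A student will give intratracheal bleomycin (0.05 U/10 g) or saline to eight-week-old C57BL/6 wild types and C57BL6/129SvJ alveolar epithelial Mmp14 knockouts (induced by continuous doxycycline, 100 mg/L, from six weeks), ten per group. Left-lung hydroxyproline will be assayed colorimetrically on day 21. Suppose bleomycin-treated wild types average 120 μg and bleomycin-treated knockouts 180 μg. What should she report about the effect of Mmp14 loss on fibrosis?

The two sets of mice differ in background and doxycycline exposure as well as Mmp14, so it is worth asking whether either could supply the extra 60 μg. A baseline shift would have to be very large, since a healthy left lung contains only some tens of micrograms of hydroxyproline, as a rough estimate. Neither a 129 contribution nor a few weeks of doxycycline is likely to add that much, and her saline groups measure any such shift directly.

Saline groups cannot reveal a difference in sensitivity to bleomycin, but the likely directions are reassuring. C57BL/6 is already a highly susceptible strain, so mixing in 129 is not an obvious route to 50% more collagen. Doxycycline inhibits metalloproteinases and tends to dampen inflammation, so at this modest dose I would expect little effect or some protection. Neither influence is excluded, but both are less likely explanations than the deletion.

She should report that bleomycin-treated knockouts had 50% more left-lung hydroxyproline than wild types (180 versus 120 μg), supporting the conclusion that alveolar epithelial Mmp14 loss worsens fibrosis. She should show the saline values and the genotype-by-treatment interaction, confirming that the rise above baseline is larger in knockouts. That rise will differ by more than 50% if the baselines are similar. She should also state that background and doxycycline were unmatched, and that doxycycline-treated littermates with intact Mmp14 would make the attribution firmer.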